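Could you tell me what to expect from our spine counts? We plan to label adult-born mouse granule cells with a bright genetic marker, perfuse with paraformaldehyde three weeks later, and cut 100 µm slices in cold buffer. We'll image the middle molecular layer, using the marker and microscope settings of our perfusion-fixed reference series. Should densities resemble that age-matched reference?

Most people would worry about overlooking thin spines, but your marker and settings match the reference, so detection should too.

What catches my eye is cutting tissue before measuring it, since living cells react to force. Merely sealing a pipette onto a cultured neuron can make its neighbours more excitable for minutes. Young granule cells patched and filled in acute slices can show about 45% lower spine density despite bright labelling, possibly through retraction. That runs opposite to the gains in sliced CA1, and distorts absolute densities more than treatment ratios.

Any such reaction needs a living cell, though, and yours will be fixed before the blade arrives. Expect densities near your reference, within ordinary variation between mice. Cut and count as planned, and compare the values directly.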